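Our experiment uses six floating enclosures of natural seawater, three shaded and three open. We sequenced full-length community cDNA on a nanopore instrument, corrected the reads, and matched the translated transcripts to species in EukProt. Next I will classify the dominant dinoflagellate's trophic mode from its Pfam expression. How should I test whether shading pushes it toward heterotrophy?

Your enclosures hold mixed communities, so even full-length transcripts reach a species bin only by matching a reference. Whatever that reference omits can look switched off in every replicate, creating or hiding a shading response. Before comparing treatments, repeat the assignment against PhyloDB under the same settings and classify both sets of bins. Within each, check whether shading lowers photosynthesis and carbon fixation expression relative to digestion. Accept a predicted response only when it holds under both databases and matches that expression. One that depends on the database remains unsettled.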